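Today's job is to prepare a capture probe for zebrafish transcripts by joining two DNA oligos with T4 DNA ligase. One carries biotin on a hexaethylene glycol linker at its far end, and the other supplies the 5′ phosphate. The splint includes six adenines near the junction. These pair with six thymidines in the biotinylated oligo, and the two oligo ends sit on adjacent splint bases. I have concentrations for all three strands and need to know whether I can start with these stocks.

Seeing hexaethylene glycol and a run of adenines on the same order sheet makes me check the drawing. That combination causes trouble when the nucleotide being ligated hangs from the linker and unpaired splint bases lie across from it. The linker then has to bridge those bases, and a long adenine stack can apparently exceed its reach. In that arrangement I would use two unpaired thymidines.

Here, though, all six adenines have partners, and the linker only holds biotin at the distant end. Nothing flexible has to bridge any part of the splint. This is an ordinary nicked duplex, so there is no spacer to shorten, and swapping those adenines for thymidines would just create mismatches.

I will use the stocks as they are. I will anneal the three strands, add ligase in its usual buffer and follow the supplier's incubation for nick sealing, which should be quick. Then I will run a denaturing gel beside a no-ligase control and purify the full-length probe.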